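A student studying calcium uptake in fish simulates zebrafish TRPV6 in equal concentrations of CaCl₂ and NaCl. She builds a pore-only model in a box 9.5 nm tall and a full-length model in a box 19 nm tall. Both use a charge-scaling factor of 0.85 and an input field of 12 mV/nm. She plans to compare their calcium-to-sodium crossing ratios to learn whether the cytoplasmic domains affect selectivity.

**1. The boxes share a field but differ in height. What voltage does each model experience?**

Effective voltage is V = fELz, the product of scaling factor, input field and box height. The pore-only model experiences about 97 mV, and the full-length model about 194 mV.

**2. If the full-length model proves less selective, are its extra domains responsible?**

She cannot tell. Doubling the voltage over this range can by itself take a simulated calcium channel from a strong preference to almost none. Selectivity relies on bound calcium blocking sodium, and stronger driving may weaken or bypass that block. Even linear single-salt current–voltage curves would not exclude this.

**3. How should she make the comparison?**

She should lower the field in the tall box to 6 mV/nm, putting both models near 97 mV, and gather events through longer runs and replicates. Each ratio needs its counts and confidence interval. The threshold for this channel is uncertain, so she should also confirm that adding calcium strongly suppresses sodium conductance in each model.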